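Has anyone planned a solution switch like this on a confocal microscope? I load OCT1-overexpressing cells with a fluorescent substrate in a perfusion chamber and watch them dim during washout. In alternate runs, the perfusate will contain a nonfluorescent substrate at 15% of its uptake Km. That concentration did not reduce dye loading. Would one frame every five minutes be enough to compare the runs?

The standard prediction scales faster exchange by outside occupancy, about 13% here, but ignores the transporter's inner face. Incoming substrate may accumulate and inhibit export even when loading is unaffected. Treated cells could hold roughly twice as much dye as controls within two minutes. Evidence for that size comes from just one pair, so check yours directly. Image before switching, every ten seconds for two minutes, and then through ten minutes. Subtract background, normalize to starting brightness, and plot treated divided by buffer. Repeat with empty-vector cells under identical illumination.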